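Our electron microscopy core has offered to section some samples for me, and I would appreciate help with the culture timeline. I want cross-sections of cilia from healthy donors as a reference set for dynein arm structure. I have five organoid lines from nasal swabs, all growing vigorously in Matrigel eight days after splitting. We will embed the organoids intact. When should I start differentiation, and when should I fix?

Plan to fix in about sixteen days, and spend four of those making the organoids hollow. Nasal lines usually grow as solid spheres, probably leaving no internal space for cilia. Differentiating immediately, as one would with lung organoids, risks blocks with hardly any cilia to section.

1. Expand for two more days, then take baseline photographs.
2. Change to Advanced DMEM/F-12 plus 1% each of GlutaMAX, HEPES and penicillin/streptomycin stocks. Add nothing else, not even DAPT. Replace it after two days.
3. After four days in that medium, check against your photographs for wider lumens in more organoids.
4. Begin alternate-day feeds of fully supplemented PneumaCult-ALI containing heparin, hydrocortisone and 10 µM DAPT.
5. Six to ten days later, count beating and nonbeating organoids at about 400× before fixing. Stain a spare dome for acetylated tubulin.

The rationale comes from one laboratory's observations, and others have had mixed outcomes. Differentiate a sister dome without the pretreatment, and compare beating before you pay for sectioning.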